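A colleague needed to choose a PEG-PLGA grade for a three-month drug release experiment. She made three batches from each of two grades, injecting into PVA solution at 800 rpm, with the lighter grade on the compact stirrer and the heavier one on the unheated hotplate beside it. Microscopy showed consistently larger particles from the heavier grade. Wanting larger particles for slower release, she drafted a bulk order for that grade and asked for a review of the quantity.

The order should wait, because grade and stirrer changed together. Two stirrer models at the same setting can give mean diameters about a third apart, so the larger particles may owe nothing to the polymer. Her consistent batches cannot settle this, since each set shares one machine's bias. Nor would it help to calculate that the necessary speed error is improbable, because the dial does not measure the agitation that breaks up droplets.

At a minimum, she should remake one grade on the other stirrer. Preferably, she should make three batches of each grade on the unit it has not yet used, keeping the vessel, bar and needle unchanged. With one value per batch, she can then fit log(mean diameter) = grade + stirrer + interaction. If the heavier grade gives larger particles on both machines, her size argument holds. If size follows the machine, it gives her no reason to buy that grade.

Evidence on stirrer bias is too limited to supply a correction factor. She should make all the release batches on one unit.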